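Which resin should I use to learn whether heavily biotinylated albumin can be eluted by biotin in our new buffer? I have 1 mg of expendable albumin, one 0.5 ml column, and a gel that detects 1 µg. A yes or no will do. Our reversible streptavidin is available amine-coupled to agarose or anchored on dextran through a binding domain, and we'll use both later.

A small bed with bulky anchors invites a question about capacity. Anchors probably crowd the surface, so the fusion binds roughly half as much per ml despite better efficiency per molecule. Some of your albumin will indeed run through.

That would matter for yield, but you only need a visible band. Even the fusion's quarter of a milligram is hundreds of times your detection limit, so ranking by density times targets per ligand won't change your answer.

Start with whichever resin is handier. Load for 30 minutes, wash until the washes are clear of protein, add biotin in the new buffer, and run the eluate beside the last wash.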